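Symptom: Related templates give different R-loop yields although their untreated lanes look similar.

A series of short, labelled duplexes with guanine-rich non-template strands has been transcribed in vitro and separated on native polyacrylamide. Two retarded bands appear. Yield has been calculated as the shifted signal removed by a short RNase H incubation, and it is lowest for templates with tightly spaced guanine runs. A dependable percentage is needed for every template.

The usual first response is to repeat the digestion with fresh enzyme. The pattern may well return, because an R-loop whose displaced strand holds a stable G-quadruplex can partly resist mild digestion. Single-nucleotide loops tend to protect most, so the calculation itself can create a difference between templates.

To fix this, add the two retarded bands in each untreated lane, divide by all the DNA signal in that lane, and multiply by 100. Quench with about 10 mM EDTA and 0.08% SDS, without heat, so that bound polymerase does not carry material upward.

Validate the bands independently of the nuclease. Neither should form with 1 mM ITP plus 4 mM GMP in place of GTP. Only the faster should form with 7-deaza-GTP plus GMP. Both should lie well above untranscribed DNA prefolded into a quadruplex. If these tests conflict, look for labelled RNA in the surviving band.

Do not rescale old values with a correction factor, since warmer, longer digestion can clear the band entirely. Experience elsewhere is also mixed. Test your own system by sampling digests over time at 25 and 37 °C.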